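When you deplete microglia with clodronate liposomes to study early life stress, empty liposomes usually serve as an inert control. In newborn rats, they are not inert. Injected on postnatal day 2 (P2), they lower the percentage of unbranched (amoeboid) microglia in frontal cortex 24 hours later, relative to saline.

This complicates interpreting depletion experiments. Among females given empty liposomes on P2, maternal separation increases adult same-arm re-entries in a Y-maze, a sign of impaired working memory. Clodronate on P2 prevents that increase. The usual reading is that microglia mediate the effect of stress alone, yet the separation deficit does not show up when empty liposomes are given on P10.

One guess is that engulfing liposomes is a second challenge that combines with separation, so clodronate prevents a deficit that the procedure helped create. The second challenge could instead be the cold anesthesia used for newborns, or the behavioral difference between ages could be chance.

The P2 effects hold for Sprague-Dawley rats given 1 μL of liposomes per hemisphere intracerebroventricularly under cold anesthesia, with separation lasting four hours daily from P2 to P20. Males do not show the deficit. Whether other formulations, stressors or species behave similarly isn't established, so check the vehicle there too. On P10 under isoflurane, empty liposomes cause no detectable change in microglial shape at 24 hours and remain a reasonable control. Injecting later is no simple substitute, however, because clodronate on P10 itself lowers spontaneous alternation in adult females.

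Start by comparing microglia 24 hours after saline or empty liposomes at each injection age. Score the percentage of unbranched cells, because average branching measures miss the change. You can tell the assay is working if saline pups have a much higher unbranched percentage after P2 injection than after P10 injection. A gap between saline and liposomes shows that your vehicle is active, though not whether that matters for behavior.

To find that out, add saline-injected animals, both stressed and normally reared, to your next behavioral cohort. If you can afford twice the original groups, cross both rearing conditions with no injection, saline, empty liposomes and clodronate, using enough animals to test interactions. This separates vehicle from procedure effects, whichever is responsible. If the stress effect in saline animals depends on injection age, try matching anesthesia across ages first, although its benefit isn't established.

If the stress effect is clearly larger with empty liposomes than with saline, switch to liposome-free depletion. If both show a similar deficit, it does not require liposomes, and you need the uninjected groups to test the procedure. Attribute the deficit to stress alone only if uninjected animals show it too.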